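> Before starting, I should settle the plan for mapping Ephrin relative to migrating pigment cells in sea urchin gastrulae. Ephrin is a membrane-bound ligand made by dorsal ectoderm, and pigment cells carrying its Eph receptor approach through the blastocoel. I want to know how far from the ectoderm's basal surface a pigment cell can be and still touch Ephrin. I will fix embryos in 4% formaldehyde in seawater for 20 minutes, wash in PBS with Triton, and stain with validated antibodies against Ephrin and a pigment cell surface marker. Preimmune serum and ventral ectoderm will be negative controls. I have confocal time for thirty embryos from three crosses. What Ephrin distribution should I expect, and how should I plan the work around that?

The easy expectation is that Ephrin outlines dorsal ectoderm cells and stops at their basal surface, so that contact distance is simply the reach of a pigment cell. But membrane-bound only means that Ephrin goes wherever the membrane goes. What could put it farther out?

Shedding could, but nothing here suggests cleavage, and soluble ephrins generally activate receptors poorly, so I will not design around that. Background staining could mimic a distant pool, although validated antibodies, preimmune serum and ventral ectoderm should expose it. Pigment cell processes will add reach, and my surface marker should outline those that survive fixation.

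That raises the converse possibility that the ectoderm reaches inward. I know, as background about sea urchins, that gastrula cells, including ectoderm, extend very thin filopodia into the blastocoel, sometimes for tens of micrometres. If these carry Ephrin, a pigment cell could touch it several cell diameters from the epithelium.

Would my protocol show that? Such threads often break or collapse in formaldehyde, and Triton extracts their membranes. I could be left with a crisp basal boundary and a few specks that I would dismiss as debris. Both negative controls would look perfect, since neither detects lost structures, and all thirty embryos would agree on a distance that was too short. This risk affects the very quantity I want, and I need living embryos to judge it.

I therefore expect strong dorsal membrane staining with a sparse fringe of Ephrin-bearing projections. I am fairly confident that projections exist, but less sure that they carry the ligand.

I will spend about six embryos of my confocal allowance on a pilot, mosaically expressing a membrane fluorophore so that I can trace projections to dorsal ectoderm. I will compare their live lengths with those after my fixation and after rapid fixation with a little glutaraldehyde and minimal detergent, checking that Ephrin still stains. The remaining embryos get whichever preparation preserves them, with stacks extending deep into the blastocoel, and I will measure cell distance wherever Ephrin-positive membrane makes contact.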